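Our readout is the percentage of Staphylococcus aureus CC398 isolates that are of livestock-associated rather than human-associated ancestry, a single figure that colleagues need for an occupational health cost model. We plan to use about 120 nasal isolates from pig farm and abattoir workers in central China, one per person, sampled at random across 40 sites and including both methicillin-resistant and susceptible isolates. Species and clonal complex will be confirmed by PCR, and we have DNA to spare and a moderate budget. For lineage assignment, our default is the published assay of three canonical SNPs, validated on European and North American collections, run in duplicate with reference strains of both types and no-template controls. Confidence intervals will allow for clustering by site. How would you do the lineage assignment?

Random sampling, one isolate per person and allowance for clustering take care of the sampling side, and including susceptible isolates avoids selecting on resistance. Duplicates and blanks should catch failed reactions and contamination. The reference strains show that the assay reads the alleles correctly, though they can't show what those alleles mean in central China.

So what do the three SNPs actually mark? They identify a split in the tree as it was sampled in Europe and North America. S. aureus is largely clonal and reversions are rare, so descendants of that livestock clade should type correctly wherever they turn up. But a local lineage that branched off before those mutations, or entered pigs separately, could give a clean, reproducible human call. Workers in China could plausibly carry both imported and local lineages, and nothing in the validation tells us the mix.

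Would that matter for one figure? With 120 isolates, the sampling margin is up to about nine percentage points before clustering. One misassigned lineage of twenty isolates would shift the estimate by seventeen points, and the interval would give no warning. That may not happen, but the percentage is your whole result.

We could add scn and tet(M), but they sit on mobile elements and track host adaptation and antibiotic exposure as well as descent, so they wouldn't settle disagreements. We could sequence thirty isolates as a check, but even perfect agreement would leave room for an error rate near ten percent. Meanwhile, you have the DNA, and 120 small genomes should cost from several thousand to around twelve thousand dollars, which seems plausible on a moderate budget.

I'd therefore sequence all 120 and assign ancestry from a recombination-masked core-genome tree, alongside public genomes of known host origin, including Chinese pig and human isolates. Report any that remain unassignable separately, so the cost model carries that uncertainty.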